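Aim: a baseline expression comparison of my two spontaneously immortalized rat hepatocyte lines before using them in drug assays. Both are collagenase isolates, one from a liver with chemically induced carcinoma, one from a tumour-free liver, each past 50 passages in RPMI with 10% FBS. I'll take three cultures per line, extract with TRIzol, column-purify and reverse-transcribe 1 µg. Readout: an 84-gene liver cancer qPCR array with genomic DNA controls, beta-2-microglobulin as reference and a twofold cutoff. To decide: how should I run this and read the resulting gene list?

More than 50 passages will probably have shifted some genes beyond twofold. That would undermine a claim about tumour origin, especially with one line from each source. The aim, however, is to describe the lines as they will enter drug assays, so accumulated drift is part of what should be measured.

Single-reference normalization works best on closely matched samples, where the reference is present at a constant level. Independently immortalized lines may differ in chromosome dosage or interferon signalling, either of which can move beta-2-microglobulin. A one-cycle shift would carry unchanged genes to the cutoff, but equal RNA input makes this readily checkable against raw Ct values, the array-wide median and any other housekeeping wells.

The comparison can proceed as planned, with cultures harvested at matched confluence and time after feeding, within the passage range intended for the drug assays. Beta-2-microglobulin can be kept if it agrees between lines within roughly half a cycle, and otherwise replaced by the mean of stable references. Genes near the detection limit should be reported without precise ratios. Consistent changes above twofold then represent baseline differences between these two lines, useful for interpreting drug responses but not attributable to carcinoma origin.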